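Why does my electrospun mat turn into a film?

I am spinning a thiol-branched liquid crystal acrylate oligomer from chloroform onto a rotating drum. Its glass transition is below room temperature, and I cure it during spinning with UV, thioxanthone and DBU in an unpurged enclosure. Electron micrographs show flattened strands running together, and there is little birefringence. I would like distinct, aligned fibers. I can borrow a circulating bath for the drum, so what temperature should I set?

Best answer: The telling detail is that your oligomer lands above its glass transition and has to cure in air. Only crosslinking will fix those strands, and oxygen slows it. Cooling seems sensible because it slows flow, but it can also prolong the time spent as a liquid. Try warming the drum surface to about 50 °C first. Faster propagation, more mobile chain ends and weaker oxygen inhibition can apparently outweigh the extra flow.

1. Measure the clearing point of the uncured oligomer, and stay below it as a precaution.
2. Warm the drum with an infrared lamp, leaving the chamber near 26 °C. Begin with 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s.
3. Use 8–16% thioxanthone and 12–20% DBU relative to oligomer mass.
4. Get spinnability by branching short diacrylates with a tetrathiol, since long linear chains dilute the reactive ends. Keep R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Start near 0.3 g/mL in chloroform. Shorter precursors need more branching and higher concentrations.
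5. Vary precursor length to scan the theoretical crosslink density, (4 − 3R)/(2Mn + RM), where Mn and M are the precursor and tetrathiol molar masses. Explore around 1 mmol/g. Loose networks lose alignment, while very dense ones barely actuate.
6. Spin matching heated and unheated mats, and wash both in dichloromethane. Then check shape by electron microscopy and alignment by polarized microscopy, since either can fail alone.
7. Confirm the better condition by X-ray scattering and thermal cycling without a load.

Do keep that unheated control. The evidence for warming is qualitative and limited to one chemistry, chilling is untested, and 50 °C is only a starting point. Still, if your strands keep merging, suspect slow curing before you reach for the cold bath.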